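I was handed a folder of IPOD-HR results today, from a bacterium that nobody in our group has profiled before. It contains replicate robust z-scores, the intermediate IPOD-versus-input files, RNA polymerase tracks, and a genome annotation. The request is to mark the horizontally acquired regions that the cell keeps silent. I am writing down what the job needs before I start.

My instinct is to equate more protein with more signal, but the assay only reports what is recovered between the phenol-chloroform and water layers. H-NS domains come out positive in *E. coli*, yet Rok domains come out negative in *Bacillus subtilis*. In *Vibrio cholerae*, the AT-rich foreign regions overlapping H-NS are often negative, and the positive ones lean toward higher GC and metabolic functions. If I collect only peaks, I could deliver believable silent domains and never notice what was absent. A gentler threshold would not help.

So I need both signs, and a look at any known silent island for orientation. I will smooth at 256 and 512 bp. My seeds will be stretches of at least 1,024 bp whose median in the 512 bp track beats the 90th percentile of the 256 bp track, or the 75th for a loose pass. I will extend them while the median holds, halting at zero crossings. Then I will flip every score's sign, work out new percentiles, and build a second, separate catalog.

Could processing fake a valley? Polymerase subtraction could at a highly transcribed gene, so I will insist on depletion in those intermediate files. I also want low polymerase, matching replicates, and solid unique input coverage. Repeats that map badly become missing values.

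Next I must decide which catalog holds the silencer. I will shuffle domains with their lengths preserved and compare AT content, mobile elements, and any known binding against the rest of the genome. Composition filters must wait, or I will have chosen my own answer.

I should ask whether a silencer knockout exists. Within each wild-type interval, I would look for increased polymerase and transcripts, allowing that only some will respond and that negative scores may climb. Partitioning elsewhere is only a likely explanation for depletion, so without knockout or binding evidence I will report candidates.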